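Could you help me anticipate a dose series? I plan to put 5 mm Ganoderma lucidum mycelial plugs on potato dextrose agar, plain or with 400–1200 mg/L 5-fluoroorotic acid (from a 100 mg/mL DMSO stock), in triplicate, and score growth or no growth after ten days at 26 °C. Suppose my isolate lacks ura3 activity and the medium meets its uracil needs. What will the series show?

I picture a hypha at the plug's cut edge, sealing its wounds and then pushing into fresh agar over the first day or two. It takes up 5-fluoroorotic acid, but without Ura3 it cannot decarboxylate the resulting nucleotide to toxic 5-fluoro-UMP. Meanwhile, it salvages the uracil it needs from the medium.

It also meets DMSO, so I wonder whether the solvent could stop it and mimic drug sensitivity. The stock gives 0.4% DMSO at 400 mg/L and 1.2% at 1200 mg/L. Complete arrest of established mycelium would generally take several percent or more, so I expect slight slowing at most.

The top dose also adds about 7 mM of an acid to a weakly buffered medium. However, this wood decayer tolerates acidic conditions well, and it would have to be stalled almost completely for ten days to change my score.

I therefore expect growth on all three plates at every concentration from 400 to 1200 mg/L, as well as on plain agar. Colonies may be somewhat smaller at the highest doses, but the series will show no inhibitory cutoff.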